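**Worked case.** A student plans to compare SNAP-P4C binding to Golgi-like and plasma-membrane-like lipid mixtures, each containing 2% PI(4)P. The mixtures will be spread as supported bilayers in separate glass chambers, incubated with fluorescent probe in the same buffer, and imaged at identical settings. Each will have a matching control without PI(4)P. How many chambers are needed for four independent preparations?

Whenever two pools of a target are given separate samples, ask whether the division is left over from another reagent's limitations. In fixed cells, PI(4)P antibodies require different detergents for Golgi and plasma membrane. Imposing that scheme on SNAP-P4C, which can show both in one preparation, doubles the samples and forfeits comparisons within a cell.

That mistake requires cells to be divided between permeabilization methods. These bilayers lie open to the buffer, so nothing is permeabilized, and there is no within-cell pairing to lose. The chambers differ only in lipid composition, the variable under test.

The ordinary count therefore stands. Two mixtures, each with and without PI(4)P, in four preparations require sixteen chambers. Subtract each matching control and compare the mixtures within each preparation.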